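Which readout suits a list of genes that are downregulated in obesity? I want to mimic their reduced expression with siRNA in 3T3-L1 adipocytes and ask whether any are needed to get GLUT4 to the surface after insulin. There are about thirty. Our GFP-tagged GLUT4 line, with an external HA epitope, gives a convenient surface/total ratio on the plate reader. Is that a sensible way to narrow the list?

I would narrow it on endogenous GLUT4 in parental cells. A tagged 3T3-L1 line can look healthy, with modest overexpression, normal fractionation and full Akt inhibitor sensitivity, and still miss most of the effect of knockdowns. That happens in one line at least, and yours is untested. Also, a gene might support surface GLUT4 by maintaining the amount of protein, which a surface/total ratio from a non-native promoter would hide.

Starve transfected cells for 2 h in bicarbonate-buffered medium, then give 0, 0.5 or 100 nM insulin for 20 min. Label them live with LM048 (10 µg/ml, 2 h, 4°C), fix in 4% paraformaldehyde and detect with fluorescent anti-human secondary. Measure total GLUT4 too, so that you can separate reduced abundance from impaired delivery.

To qualify your reporter, you would need Rab10 or Trarg1 siRNA to lower its ratio as much as the endogenous ratio in parental cells on the same plate, and you would still retest key negatives. With thirty genes, go directly to parental cells and keep both kinds of hit.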